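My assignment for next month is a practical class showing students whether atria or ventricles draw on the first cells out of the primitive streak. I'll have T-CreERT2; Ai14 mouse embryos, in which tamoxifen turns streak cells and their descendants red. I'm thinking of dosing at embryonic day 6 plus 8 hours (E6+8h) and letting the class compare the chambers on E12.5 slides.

Those slides would teach the wrong order. In this cross, that dose reddens most atrial muscle and only around a third of ventricular muscle, even though ventricular precursors depart earlier. Dosing early doesn't pick out the early cells.

The class needs to see which chamber goes dark first as tamoxifen is postponed. The ventricles do, being mostly spared by an E7+7h dose. I'll prepare E12.5 slides from separate litters dosed at E6+8h, E6+21h, E7, E7+7h and E7+11h, and have students plot each chamber's red fraction against dosing time.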